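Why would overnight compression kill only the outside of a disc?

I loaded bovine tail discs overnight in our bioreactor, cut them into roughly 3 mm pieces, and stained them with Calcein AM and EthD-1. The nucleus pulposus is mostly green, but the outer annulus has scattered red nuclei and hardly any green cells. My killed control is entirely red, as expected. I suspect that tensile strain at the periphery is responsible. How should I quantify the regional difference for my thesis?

Best answer: First find out whether a freshly dissected, unloaded disc looks the same. Calcein AM can miss live outer annulus cells even in small pieces, probably because it penetrates the dense matrix poorly. EthD-1 still labels the dead ones, so tissue that is about 90% alive can score just a few percent. The nucleus is less affected, which produces your pattern. A killed control cannot expose this because it has no live cells to miss.

Repeat the experiment with a brief digestion, and do not rely on longer staining.

1. Begin the dead control more than a day early. Snap-freeze a disc in liquid nitrogen and thaw at 37°C twice, then leave it in PBS at 56°C for 24 hours.
2. Dissect a fresh live control on staining day.
3. Remove bone from all discs and cut 3–5 mm pieces, separating nucleus, inner annulus and outer annulus.
4. Digest in 1 mg/mL Collagenase P in serum-free, high-glucose DMEM for 1 hour at 37°C. This is the crucial change.
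5. Move the pieces into 1 mL of serum-free DMEM with 6.3 µM Calcein AM and 0.8 µM EthD-1 for 1 hour at 37°C in the dark.
6. Wash twice, coverslip in PBS and take confocal images immediately. Lock the settings using both controls to avoid underexposing red.
7. Count at least three fields per piece, away from cutting damage. Calculate 100 × green/(green + red).

Interpret your loaded discs only when every fresh region exceeds roughly 85% and the dead control is near zero. If fresh annulus stays low, keep working on penetration.

Validation is limited to one laboratory, and digestion could remove dead cells, so compare red counts in killed tissue with and without enzyme. Digestion can also alter architecture. For a continuous map, use MTT on an undigested quarter, followed by cryosectioning and DAPI.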